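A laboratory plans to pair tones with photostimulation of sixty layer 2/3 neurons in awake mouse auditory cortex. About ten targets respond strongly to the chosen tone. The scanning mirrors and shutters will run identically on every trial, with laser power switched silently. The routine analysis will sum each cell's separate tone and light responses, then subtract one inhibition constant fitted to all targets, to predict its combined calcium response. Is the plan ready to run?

Equipment noise is the usual fear in auditory work, but here it will be the same on every trial.

The weaker point is the fitting of one constant to a mixed population. Such a fit settles near the majority's value, and a minority that behaves differently merely nudges it. Yeast with partly defective chromosome-end protection illustrates how much can be hidden: a culture grows normally, because most cells do, while a damaged minority supplies most of its mutations.

Here the fifty poorly driven neurons will largely set the constant. If they alone are suppressed, it will be slightly too small for them and wholly misplaced for the other ten. Those ten would exceed their predictions, and simple addition could be reported as amplification.

There is a specific reason for suspicion. In layer 2/3 barrel cortex, cells well driven by whisker input respond at about the linear sum and warrant no discount, whereas untuned and oppositely tuned cells fall about 0.1 ΔF/F short. The cause is unknown, and auditory cortex needs its own test. The laboratory should classify cells on separate tone trials, then interleave tone, light, combined and blank trials. It should fit the shortfall by class, and use the plain sum for driven cells if theirs is near zero.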